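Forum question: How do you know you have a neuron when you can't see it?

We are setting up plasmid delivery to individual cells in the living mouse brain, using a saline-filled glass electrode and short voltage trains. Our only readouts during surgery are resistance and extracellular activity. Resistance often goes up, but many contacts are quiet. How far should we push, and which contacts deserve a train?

Best answer: Go no further than an 8–10% increase, and vent the pressure without sucking. Listen for 1–2 minutes. If nothing fires, try individual 10–200 nA injections lasting 2–5 ms, and leave contacts that stay unresponsive.

Your bigger risk is the saline, because even confirmed neurons may never express with it. Replace it with potassium gluconate patch internal (pH 7.3, 290 mOsm) carrying 50–300 ng/µl plasmid.

The two fillings have had little direct comparison. Keep saline only if your own histology already validates it, and verify either choice in a few brains.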